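A reporter screen is supposed to find compounds that stop bacteria secreting proteins: block secretion, and feedback turns down a light signal. But halve secretion and the light may not change, probably because feedback needs a stronger block. An unmoved endpoint can hide real progress upstream.

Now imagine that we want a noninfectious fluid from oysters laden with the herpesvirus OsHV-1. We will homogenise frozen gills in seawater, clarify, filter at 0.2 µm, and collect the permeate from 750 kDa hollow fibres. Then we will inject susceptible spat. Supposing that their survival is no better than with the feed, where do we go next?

Our membrane is the partial inhibitor, and the oysters are the reporter. Count only deaths, and you could dismiss a filter that removes most of the virus. Unlike the screener, though, we cannot settle for partial success.

You would predict complete retention from virion size, yet about 5% can cross these fibres. And a twentieth of the dose can kill about as well as all of it, probably because it is still more than enough.

So measure the remaining genomes per injection by qPCR, then move to 500 kDa. The evidence is slender, but that is the largest cutoff known to give filtrate that kills no oysters. Test yours beside feed and seawater, and accept the membrane only if what comes through shows no infectivity.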